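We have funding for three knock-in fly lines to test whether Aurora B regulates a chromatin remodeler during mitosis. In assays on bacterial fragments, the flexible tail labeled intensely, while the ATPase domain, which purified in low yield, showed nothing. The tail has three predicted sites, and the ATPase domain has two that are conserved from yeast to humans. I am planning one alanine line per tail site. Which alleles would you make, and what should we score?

Choosing alleles from the brightest fragment favors flexible regions that express well, and could spend all three lines on dispensable sites. Your ATPase fragment may be blank because it misfolded, so settle that before injecting embryos.

1. Express pieces of about 120 residues around the two conserved sites. Cut inside the domain, preferably in loops, and retain flanking sequence.
2. Record solubility, then assay them beside the original fragment with Aurora B and INCENP. Include kinase-dead, tag-only and no-substrate controls.
3. Keep the region if any piece labels reproducibly and depends on active kinase. Set it aside provisionally only if short, soluble pieces fail too.
4. Identify labeled residues by alanine substitution, and seek them in native protein, since truncation can expose buried serines.

If a conserved ATPase site labels, however modestly, give it an alanine line and a glutamate line, and combine the tail substitutions in the third. Score viability, chromosome segregation and protein localization over a null allele. Should both ATPase alleles fail, either structural damage or a need for phosphorylation cycling could be responsible.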